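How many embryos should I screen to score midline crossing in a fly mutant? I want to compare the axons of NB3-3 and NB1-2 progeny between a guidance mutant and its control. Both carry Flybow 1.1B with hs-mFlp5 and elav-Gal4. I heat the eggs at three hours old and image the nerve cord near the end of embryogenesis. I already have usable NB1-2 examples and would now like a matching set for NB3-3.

NB3-3 delaminates late, and your only pulse comes early. Color switching appears to follow delamination, often after the neuroblast has divided once, so extra screening will probably yield little. Keep a stage 5–8 cohort for NB1-2, and give different embryos a single stage 11 shock, 6–7 hours after laying at 25°C, for NB3-3. The mechanism is inferred, so compare recovery between cohorts in both genotypes. Also expect first-born cells, including the TB neuron of NB1-2, to go unlabeled. Check control clones before blaming any absent axon on your mutation.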